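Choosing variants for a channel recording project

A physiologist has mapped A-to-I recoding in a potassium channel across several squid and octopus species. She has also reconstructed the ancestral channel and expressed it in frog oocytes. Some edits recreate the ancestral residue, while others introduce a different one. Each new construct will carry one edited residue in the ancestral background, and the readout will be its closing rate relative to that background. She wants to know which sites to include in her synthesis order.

Leave out the restorative sites and order the rest. Translate each edited codon, compare the residue with the reconstruction, and drop the exact matches. Flag positions where the reconstruction is uncertain, and record the unmodified ancestor alongside the variants in every batch of oocytes.

The same filter misleads when it is used to decide whether editing is adaptive. An ancestral G was evidently tolerated, but that is expected both when editing repairs a harmful change and when having two protein forms is useful. Separating those explanations requires keeping every site, bounding the number that would favour G if editability were worthless, and looking for the predicted genomic replacements.

Here, every construct is built on the ancestral sequence. Inserting a restorative residue would simply reproduce the control, so omitting it loses nothing and makes no judgement about fitness.

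The recordings will describe channel behaviour only. Whether selection maintains ancient coleoid editing remains contested among laboratories, and anyone extending the project to that question should see whether the answer survives different species and different criteria for ancestral editing.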